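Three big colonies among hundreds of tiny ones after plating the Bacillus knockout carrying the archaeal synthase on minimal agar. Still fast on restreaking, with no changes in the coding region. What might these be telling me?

They are most likely suppressors, suggesting that the synthase works weakly in Bacillus and that these three have relieved the bottleneck. In rough order of likelihood, I would consider the following.

- Expression has increased through a promoter, ribosome binding site or repressor mutation. Sequence the whole cassette and, if it is inducible, check whether growth still needs inducer.
- Gene dosage has risen through amplification or higher plasmid copy number. Ordinary sequencing misses this, so use qPCR.
- A host mutation supplies more substrate or cofactor, or improves folding.
- A host enzyme now bypasses the missing step, making the synthase irrelevant.

First confirm by PCR that all three still carry the knockout, which excludes wild-type contamination, and freeze them. Then move each construct into a fresh knockout. If fast growth follows, the change is in or near the construct. If not, remove the synthase from the fast isolate: continued growth means a bypass, while lost growth suggests a helpful host mutation or an amplification that did not transfer. Sequence unresolved isolates alongside the parent, checking read depth too.

Also plate the empty-vector knockout using washed cells. If it makes the same tiny colonies, that background is nutrient carryover or leakiness, and the original construct may not complement at all.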